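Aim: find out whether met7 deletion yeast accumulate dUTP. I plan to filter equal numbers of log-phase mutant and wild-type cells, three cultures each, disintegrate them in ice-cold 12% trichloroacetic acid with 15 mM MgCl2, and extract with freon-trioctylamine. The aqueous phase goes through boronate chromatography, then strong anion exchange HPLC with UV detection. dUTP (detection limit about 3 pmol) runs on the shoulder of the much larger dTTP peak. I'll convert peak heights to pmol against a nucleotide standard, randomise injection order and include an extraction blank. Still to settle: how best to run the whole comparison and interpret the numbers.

The main concern is that the dTTP shoulder could be counted as dUTP. To mimic accumulation, its contribution would have to be larger in the mutant. Loss of Met7 impairs folate-dependent thymidylate synthesis, so dTTP should fall or stay similar, making a false increase unlikely. Overlap matters more for sensitivity, which can be measured by spiking wild-type extract with graded amounts of dUTP.

Another metabolite could co-elute, but boronate removes the abundant ribonucleotides, including UTP, leaving few plausible candidates. Disappearance of the shoulder after dUTPase treatment of a neutralised aliquot would confirm its identity.

The comparison is sound as planned. Harvest quickly, keep extracts cold, neutralise promptly and check recovery with a spike added at extraction. Measure heights above the local dTTP slope, calibrating against authentic dUTP in a similar dTTP background. Report dUTP and dTTP per cell number, plus their ratio, remembering that lower dTTP alone raises that ratio. A reproducible mutant signal clearly above wild type demonstrates accumulation, and this is the likeliest result. Wild type will probably be undetectable and should be reported as below the limit, giving only a minimum fold increase. If both are undetectable, smaller increases remain possible.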